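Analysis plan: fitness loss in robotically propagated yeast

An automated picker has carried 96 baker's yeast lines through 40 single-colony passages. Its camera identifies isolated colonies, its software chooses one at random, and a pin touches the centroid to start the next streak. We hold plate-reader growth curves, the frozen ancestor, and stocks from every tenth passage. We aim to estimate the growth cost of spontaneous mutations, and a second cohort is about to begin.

The first cohort will be reported as center-sampled. Although the software randomizes which colony is used, the pin always visits the starved interior, where stress survival is thought to be favored over rapid growth. Attributing the whole decline to unselected mutations could therefore overstate their cost. Aiming at the rim would risk the opposite error.

For the second cohort, each randomly chosen colony will be lifted whole at a fixed age and dispersed completely in 1 mL of sterile phosphate-buffered saline. The robot will promptly streak from a dilution of this mixture, giving every viable cell the same chance to continue the line.

Periodic dilution counts will supply N, the viable cells per colony. We will divide each line's proportional loss of growth rate by its generations, approximately passages × log₂N, and analyze the cohorts separately.

The positional effect is known from E. coli, and its size in yeast is uncertain. We will therefore compare heat and ethanol survival in both cohorts with the ancestor's. Slower growth with better survival in pin-sampled lines would suggest selection by position. Even the mixed cohort will retain some selection during colony growth.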